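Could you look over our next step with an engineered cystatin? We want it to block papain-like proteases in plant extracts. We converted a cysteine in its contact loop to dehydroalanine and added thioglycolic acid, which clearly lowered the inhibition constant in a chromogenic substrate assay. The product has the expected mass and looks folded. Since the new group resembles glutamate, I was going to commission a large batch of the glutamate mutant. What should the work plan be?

Test a small glutamate preparation directly against your adduct before commissioning anything. In the same dilution series, include the parent and some glutamate mutant that has undergone both reactions, which checks for an effect of handling. Keep enzyme, substrate and preincubation time identical. Accept the mutant only if its potency and mode of inhibition match the adduct's.

Until then, cost the project as precursor expression plus modification, and assume glutamate forfeits the benefit. Your route scrambles the configuration of that residue, whereas cells install only the L form. The stronger inhibitor could be the D epimer or a subtly rearranged loop, even though the sample looks folded. Neither cause is established, and the limited precedent concerns a lysine mimic, but your chemistry passes through the same intermediate.

Next, move the adduct to flanking sites to learn whether negative charge alone suffices, and verify that the reagents leave the parent's mass unaltered. If you stay with modification, time the reactions by LC-MS and measure inhibition for every lot, since equal masses can conceal different epimer proportions.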